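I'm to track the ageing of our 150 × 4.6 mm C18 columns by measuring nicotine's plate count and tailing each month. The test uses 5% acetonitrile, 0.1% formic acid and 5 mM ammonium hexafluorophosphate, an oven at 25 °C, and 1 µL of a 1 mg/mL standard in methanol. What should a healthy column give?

Seasonal swings in room temperature needn't concern me, since the column sits in an oven. I'm less easy about retention resting on a dilute additive while the sample arrives in a different solvent containing none. Such separations can be far more sensitive to the injection than volume rules suggest. The plug may upset the local equilibrium, though the cause is unsettled.

Here hexafluorophosphate provides the retention, and methanol is the foreign solvent. So even a healthy column may give misshapen peaks and wandering plate counts, and I could retire it for a fault that belongs to the test.

At 5 mM, 1 µL of methanolic nicotine can distort differently from run to run, despite being under 0.1% of the void volume. I'll raise the salt to 20 mM in the aqueous component and prepare the standard in mobile phase. Then I'd expect a retention factor around 6 and tailing around 1.2, depending on the brand. Before recording any column's starting values, I'll overlay six injections and confirm that their shapes agree.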